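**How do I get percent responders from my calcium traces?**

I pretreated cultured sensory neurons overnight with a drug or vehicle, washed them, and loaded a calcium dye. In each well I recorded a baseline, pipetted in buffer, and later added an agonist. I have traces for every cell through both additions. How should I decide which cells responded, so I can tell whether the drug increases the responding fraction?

**Best answer**

Most people would use the buffer mean plus three standard deviations. But pipetting is a mechanical stimulus, and pretreated neurons may respond to it. If a tenth do, that cutoff reaches roughly the height of their responses. You then discard real agonist responders, and sensitization can vanish or look like inhibition.

Put a ceiling on the cutoff. Calculate ΔF as smoothed peak minus the baseline just before each addition. Before comparing groups, pool untreated buffer responses and fix one value, C, above their noise but below clear agonist responses. With acquisition settings constant, use this in each well:

`cutoff = min(mean buffer ΔF + 3 SD, C)`

Count cells whose agonist ΔF exceeds it. Separately report the percentage whose buffer ΔF exceeds C, which measures mechanical sensitivity.

Those cells can inflate the agonist count, so repeat the comparison without them and confirm specificity with an antagonist. Support comes from one culture system, so check that your conclusion survives nearby values of C. Avoid this approach if noise and real responses overlap heavily.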